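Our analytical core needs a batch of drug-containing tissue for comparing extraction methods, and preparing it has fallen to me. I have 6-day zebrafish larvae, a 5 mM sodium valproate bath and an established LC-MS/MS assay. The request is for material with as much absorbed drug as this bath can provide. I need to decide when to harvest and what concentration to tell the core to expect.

I should run a small timed pilot before committing the batch. Leaving it overnight sounds productive, but larval uptake and elimination can change, and I could lose around two thirds of what was present at one hour. Even that earlier tissue will probably hold only 2–3% of the bath concentration.

I will assay washed pools at 5 and 30 minutes and 1, 3, 8 and 18 hours, then harvest the batch at whichever time reads highest. The decline is not seen consistently across laboratories, so I will promise a concentration only after checking.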